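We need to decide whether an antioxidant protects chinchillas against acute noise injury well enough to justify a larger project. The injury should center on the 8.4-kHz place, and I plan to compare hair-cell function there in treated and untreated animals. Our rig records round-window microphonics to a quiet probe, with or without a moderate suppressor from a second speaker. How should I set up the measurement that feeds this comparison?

Put the suppressor at 8.4 kHz and 55 dB SPL, and divide its frequency by 2.1 to get a 4-kHz probe, played at 30 dB SPL. Subtract the suppressed probe response from the unsuppressed one as vectors. This residual reflects the suppressor's cochlear place, which is your target. A suppressor beside that probe would test the 4-kHz place and give about 10 dB less signal, possibly because local currents cancel. Wide spacing improves signal-to-noise ratio without enlarging the drop from injury. Confirm that baselines exceed noise by more than 6 dB, then judge protection by comparing the groups' residual drops.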